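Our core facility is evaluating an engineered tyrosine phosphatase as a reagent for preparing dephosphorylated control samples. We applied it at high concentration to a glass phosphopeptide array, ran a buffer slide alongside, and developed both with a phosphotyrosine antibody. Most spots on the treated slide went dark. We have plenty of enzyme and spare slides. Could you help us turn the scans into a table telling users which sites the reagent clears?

The scans cannot yet support that table, because a site coated with your reagent may look dark while remaining phosphorylated.

Start with the spare slides. Probe a treated one for the enzyme itself. Give another treated slide and its buffer partner 20 minutes in 6 M urea, 20 minutes in 3 M urea and water rinses, then stain for phosphotyrosine. Recovery points to concealed epitopes, while lasting darkness supports chemical change.

Next, test whether catalysis is required. Include an inactive mutant at matching concentration and compute 1 − (treated signal / buffer signal) wherever baseline staining is strong. Investigate spots that both proteins darken, as they may reflect substrate trapping or contamination. Separate runs with 100 µM orthovanadate and 600 µM free phosphopeptide should retain staining, though either could do so by preventing binding.

Your strongest evidence will be product. Digest soluble versions of the best hits, one randomly selected unaffected peptide and an established substrate. Stop timed samples with 1% trifluoroacetic acid and quantify starting material and product by HPLC. Mark unconfirmed table entries as provisional.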